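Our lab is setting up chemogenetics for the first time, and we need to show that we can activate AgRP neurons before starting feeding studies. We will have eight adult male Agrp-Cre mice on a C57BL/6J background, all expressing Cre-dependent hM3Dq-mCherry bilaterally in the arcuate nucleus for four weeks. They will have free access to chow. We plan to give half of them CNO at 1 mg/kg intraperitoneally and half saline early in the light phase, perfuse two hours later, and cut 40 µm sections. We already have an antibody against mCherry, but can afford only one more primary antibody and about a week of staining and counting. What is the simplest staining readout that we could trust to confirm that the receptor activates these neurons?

The natural candidate is c-Fos, because Gq signalling through hM3Dq induces it strongly, the protein is abundant at two hours, and its nuclear signal is easy to assign to an mCherry-labelled cell.

A high baseline could hide the response, since fasting induces c-Fos in AgRP neurons. These mice will be fed and tested early in the light phase, when the neurons are relatively quiet. Handling and injection may add some signal, but the saline group shares both.

The chow is not entirely neutral, because stimulated mice will probably eat, and food normally suppresses AgRP neurons. However, sustained receptor activation should override that feedback. Eating may also induce c-Fos in neighbouring cells, including POMC neurons, so total arcuate counts would be misleading. Scoring only mCherry-positive cells addresses this.

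CNO can convert to clozapine, and this design lacks receptor-free controls. At 1 mg/kg, however, an off-target action is an unlikely explanation for c-Fos in most labelled neurons, although it will matter more for later behavioural work. Constitutive receptor activity would show up in the saline group.

The readout to use is therefore double immunofluorescence for c-Fos and mCherry, with a c-Fos antibody raised in a different host species. Report the percentage of mCherry-positive cell bodies with a c-Fos-positive nucleus in three or four matched sections per mouse, treating each mouse as one replicate. A clear majority should be positive after CNO and only a small minority after saline. Confidence is high that four mice per group will show this within the week.

One precaution is worthwhile: count blind to treatment in confocal optical sections, because the membrane-bound label and 40 µm thickness risk assigning a neighbour's nucleus to a labelled cell.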